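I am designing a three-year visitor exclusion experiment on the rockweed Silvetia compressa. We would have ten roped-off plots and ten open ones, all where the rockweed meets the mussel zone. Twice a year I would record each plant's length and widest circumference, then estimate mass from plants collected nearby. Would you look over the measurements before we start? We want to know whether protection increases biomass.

The usual choice is length times widest circumference squared, but that risks counting mussels as seaweed. In Ascophyllum, another rockweed, field experience suggests that mussels add to this girth and that heavily settled shoots are hard to part without breaking. Breakage would be especially awkward in plots meant to be protected from damage.

From the baseline visit onward, record length and the circumference around all shoots 2–3 cm above the holdfast, with consistent tape height and tension. Note fouling, and add the widest girth only where branches part harmlessly. Measure, harvest, clean and weigh outside plants to fit log mass against log(length × basal circumference), accepting that the fit may be looser.

The gain in accuracy is untested in Silvetia, so take about 20 heavily fouled outside plants and measure length and both girths twice. Then collect, clean, remeasure and weigh them. Use the widest girth if it causes no breakage, repeats well and is unchanged by cleaning. Otherwise use the base if it meets those conditions. If both read high, estimate the bias from predicted versus actual weights.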